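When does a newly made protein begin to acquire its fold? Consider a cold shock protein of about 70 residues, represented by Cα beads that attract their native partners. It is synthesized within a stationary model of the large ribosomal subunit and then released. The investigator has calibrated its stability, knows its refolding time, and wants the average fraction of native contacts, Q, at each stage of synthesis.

Such profiles emerge from three simultaneous processes: beads are inserted, local contacts form and break, and the chain diffuses toward the exit. Choosing the insertion interval from folding speed alone neglects the third. When insertion outstrips diffusion, the tunnel apparently becomes congested, and Q rises artificially. Proteins that fold after release are not exempt.

Obtain a trial interval from

Δt = biological time per residue × (model refolding time / measured refolding time).

For example, 50 ms per residue and a model that folds 100,000 times faster give 500 ns. Regard a value well under the escape time of a released chain as doubtful.

The essential step is validation. Generate 30 to 50 independent trajectories each at Δt and 10Δt, and require mean Q to agree within uncertainty at all lengths. If it does not, increase Δt and repeat. Revalidate before any later acceleration, because a single factor of ten can introduce bias.

Evidence for congestion is narrow and says nothing about living ribosomes. To probe it in a model, halt synthesis and watch whether the additional contacts decay.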